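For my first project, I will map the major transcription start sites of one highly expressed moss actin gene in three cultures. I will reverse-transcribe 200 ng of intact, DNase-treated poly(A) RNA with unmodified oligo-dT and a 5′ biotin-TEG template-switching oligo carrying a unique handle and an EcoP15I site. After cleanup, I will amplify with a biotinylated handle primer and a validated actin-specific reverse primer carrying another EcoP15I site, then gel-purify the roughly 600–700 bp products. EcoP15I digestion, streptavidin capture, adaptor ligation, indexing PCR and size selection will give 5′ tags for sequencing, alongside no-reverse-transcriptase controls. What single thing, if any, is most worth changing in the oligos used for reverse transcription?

Your unmodified oligo-dT will copy the whole poly(A) pool and may sometimes prime at internal A-rich stretches. That changes where a cDNA begins, whereas your measurement comes from where it ends, at the RNA's 5′ end. Any cDNA spanning the actin primer site and reaching that end is equally useful, so anchoring the oligo-dT would gain little.

At the other end, repeated template switching could stack up copies of the handle, but your 5′ biotin-TEG already suppresses this. Leftover biotinylated oligo could compete for streptavidin, except that cleanup and a 600–700 bp gel cut both come before capture. The switching oligo can also prime on unrelated transcripts, but those products generally lack the actin primer site, and few would survive both gel purification and mapping.

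Premature switching or strand invasion is more relevant because it can create false starts. Intact RNA limits the first, and the gel removes substantially shortened products from either. An artefact close to the real start could survive, so tiny neighbouring peaks would be hard to interpret, but it is unlikely to displace the major starts of an abundant transcript. Molecular barcodes would help if very few molecules entered PCR, which is unlikely with a highly expressed gene in 200 ng of poly(A) RNA. Placed after the EcoP15I site, where they would be carried next to the transcript sequence, they would also use up part of your short tag.

EcoP15I cuts about 25–27 bases from its site and works best with two oppositely oriented sites, which your two primer ends provide. Even allowing for the switching Gs, that leaves enough sequence to place a start within one known gene. Only the handle end carries biotin, so capture keeps the 5′ tag and discards the reverse-primer end. DNase treatment and your no-reverse-transcriptase controls cover genomic contamination.

I see no risk to mapping the major start sites that justifies changing either reverse-transcription oligo. Go ahead with them as designed.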